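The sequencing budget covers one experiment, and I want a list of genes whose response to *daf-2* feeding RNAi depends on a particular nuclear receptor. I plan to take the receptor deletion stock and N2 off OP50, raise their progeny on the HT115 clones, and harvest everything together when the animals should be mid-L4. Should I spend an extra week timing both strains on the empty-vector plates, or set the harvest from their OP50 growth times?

The usual shortcut is to confirm the deletion and borrow the OP50 timings, but that assumes the whole stock behaves the same on both foods. RB2355 does not. It is severely delayed on HT115, without RNAi, owing to a mutation in the copper importer *chca-1* rather than its listed *lev-1* deletion. My stock may have nothing similar, but such a lag would fill my gene list with stage differences that I would credit to the receptor.

So I will time both strains from egg to mid-L4 on OP50 and empty-vector HT115 in parallel. I will bleach to get clean eggs, since even 1% OP50 reduces the *chca-1* delay.

If extra delay appears, harvesting later won't tell me which gene is responsible. I will test an independent null and genotyped outcrossed lines on HT115. Normal growth of that null implicates the background if mine is also a null, as does a slow line lacking the deletion. In that case I will sequence a deletion line that grows normally on pure HT115. If there is no extra delay, I will book the sequencing.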